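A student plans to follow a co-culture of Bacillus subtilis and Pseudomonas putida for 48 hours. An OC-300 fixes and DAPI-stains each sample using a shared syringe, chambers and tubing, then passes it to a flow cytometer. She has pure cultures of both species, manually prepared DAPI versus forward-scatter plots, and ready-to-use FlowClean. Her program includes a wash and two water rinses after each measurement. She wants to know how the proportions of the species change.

**1. How should she prepare and run the wash, and why?**

She should dilute FlowClean to 1%, for example 10 mL plus 990 mL ultrapure water. After every measurement, it should pass through all sample-contacting ports, chambers and tubing, the syringe and the cytometer connection. Two ultrapure water rinses follow along the same path.

Neat cleaner removes cells little better than water, and both neat and 10% cleaner can alter fingerprints in ways that resemble community change. Droplets containing protease and detergent probably survive rinsing and attack the next sample during incubation. Water alone probably leaves adherent cells behind.

**2. How can she tell whether it suits her organisms?**

She should start the system three to four hours early so that counts settle. For each species separately, she alternates culture at working density with ultrapure water through the full staining workflow for about ten pairs, then calculates:

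Carryover (%) = 100 × blank cell concentration / preceding sample cell concentration.

Low carryover does not prove that cells are unharmed, so she also compares fingerprints with those from water-only washing and manual preparation. She chooses the weakest solution that brings carryover near its minimum while keeping patterns within replicate variation.

Stability checks need a pre-fixed reference, because live cells drift in buffer. Even fixed aggregates can break up with long stirring, raising counts and lowering forward scatter.

**3. What limits remain?**

She should expect roughly 1–4% carryover, far above 0.1%, and some species may benefit little from the cleaner. A population at a few percent of its concentration in the previous sample may simply be left over.

The evidence is narrow, and weaker solutions and extra rinses remain untested, so 1% is a starting point. Other cleaners, stains or sticky samples require revalidation, and the cytometer still needs routine maintenance cleaning.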